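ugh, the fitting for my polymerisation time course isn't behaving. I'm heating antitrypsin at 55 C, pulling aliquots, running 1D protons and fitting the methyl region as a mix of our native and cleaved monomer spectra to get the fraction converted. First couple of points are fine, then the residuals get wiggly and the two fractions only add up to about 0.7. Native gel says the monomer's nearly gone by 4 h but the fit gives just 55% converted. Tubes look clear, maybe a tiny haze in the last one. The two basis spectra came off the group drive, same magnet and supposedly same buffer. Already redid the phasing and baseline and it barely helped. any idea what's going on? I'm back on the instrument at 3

Most likely your fit is missing a polymer component. Heating makes polymer, which tumbles much more slowly than cleaved monomer, so its methyls broaden and partly vanish. That explains the wiggles, the missing 0.3 and the low conversion.

Before 3, fit just one or two resolved, native-specific upfield peaks against your own time zero (or the drive's native spectrum, scaled for concentration), allowing a smooth local baseline. Take conversion as 1 minus the native fraction remaining. If your 55% is the raw cleaved coefficient, native is only about 0.15, so you're already near 85% converted, much closer to the gel.

On the instrument, keep temperature, gain and acquisition settings identical:

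- Run unheated protein from this batch, which also tests the drive spectrum and its buffer.
- Run your most polymerised sample as a replacement for the cleaved basis. Expect some misfit, since the lines broaden as chains grow.
- Then spin the hazy aliquot for 10 minutes at about 16,000 g and compare supernatant A280 with the starting value. A drop near 30% would implicate precipitation, in which case repeat at lower concentration. Little change means the missing protein is soluble but too broad to see.

If overlap still defeats the fit, quantify monomer by size exclusion or native gel densitometry.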